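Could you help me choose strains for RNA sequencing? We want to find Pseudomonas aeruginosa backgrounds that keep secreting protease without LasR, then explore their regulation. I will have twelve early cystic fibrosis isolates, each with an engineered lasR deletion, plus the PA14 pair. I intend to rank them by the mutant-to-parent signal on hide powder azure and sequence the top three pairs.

Ranking on hide is the obvious route, but it can select the very backgrounds in which the assay misses the loss. Some clinical lasR mutants look unchanged on hide while their casein and elastin degradation is down by about two-thirds or more. You could spend your budget explaining retained activity in strains with a large deficit. The cause is unknown, and PA14 won't warn you, because hide works there.

I would select them this way.

1. Grow all pairs in synthetic cystic fibrosis medium, shaking at 37°C for 24 hours.
2. Record OD600 at harvest, filter, and dilute with medium to normalize for density. Store aliquots so that none is thawed twice.
3. Prepare an inactive control by heating filtrate at 95°C for 10 minutes. Also prepare wild-type dilutions. These matter because similar parent and mutant readings mean little unless the assay responds to a drop.
4. Pipette 30 µL of each sample onto a 6 mm paper disk on skim milk agar. After 16 hours at 37°C, take the clearing diameter minus 6 mm.
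5. If LasB is your main interest, use an established Elastin-Congo Red protocol. Milk clearing reflects several enzymes, including AprA, LasB and protease IV. Either substrate reveals losses that hide misses, and it isn't established that you gain by using both.
6. Compare each deletion with its own parent, and label the result by substrate.
7. If you want hide for follow-up work, test these filtrates on it too. Trust it only for the backgrounds and conditions in which it shows the loss seen on the other substrate.

Remove any candidate that loses casein or elastin activity, however high it ranks on hide. Sequence the pairs that retain activity on your chosen substrate, even if fewer than three qualify.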